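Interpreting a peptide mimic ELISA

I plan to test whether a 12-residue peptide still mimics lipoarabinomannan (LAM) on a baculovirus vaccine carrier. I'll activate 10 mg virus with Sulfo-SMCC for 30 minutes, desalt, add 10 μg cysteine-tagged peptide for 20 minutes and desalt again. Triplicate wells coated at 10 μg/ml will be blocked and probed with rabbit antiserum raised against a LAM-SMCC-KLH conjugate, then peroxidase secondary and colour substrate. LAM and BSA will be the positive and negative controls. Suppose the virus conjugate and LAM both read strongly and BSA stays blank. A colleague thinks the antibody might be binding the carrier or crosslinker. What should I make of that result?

The immunogen and your virus conjugate share the SMCC linker. Its cyclohexyl-maleimide structure is a good hapten, so the antiserum probably contains antibodies against it.

The amounts make this serious. Ten micrograms of peptide is roughly 7 nmol, whereas 10 mg of viral protein carries a few micromoles of lysine. Even modest activation would leave far more linker than peptide, and your coating solution contains at most about 10 ng/ml peptide. Antibodies against KLH glycans might also recognise insect-cell glycans on the virus. Plain BSA tests neither possibility, and the LAM wells only confirm that anti-LAM antibodies are present.

Your colleague's concern is justified: the strong signal could arise without any mimicry, so you cannot yet credit it to the peptide. Run unmodified virus, activated virus capped with cysteine, and a scrambled-peptide conjugate alongside. Ideally, use an anti-LAM antibody raised without SMCC or KLH. Binding clearly above those controls that is inhibited by free LAM would show that the peptide still works as a mimic.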